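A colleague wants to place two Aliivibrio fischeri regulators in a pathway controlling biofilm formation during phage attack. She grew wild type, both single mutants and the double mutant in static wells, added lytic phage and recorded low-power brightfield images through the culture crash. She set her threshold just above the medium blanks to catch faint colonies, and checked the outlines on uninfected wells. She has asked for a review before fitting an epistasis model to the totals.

The model should wait, because these totals may include something other than biofilm. Her threshold guards against missing colonies, but the larger danger is counting too much. Following lysis, cells short of matrix can collect in big aggregates that are absent from wild type. These could supply most of a mutant's signal, so a severely defective double mutant might even appear rescued. Her blanks and uninfected wells cannot rule this out.

The essential repair is to rerun the four strains beside a true matrix-null, with and without phage, for the full duration. It must lack synthesis genes for every redundant matrix, and her double regulatory mutant does not qualify. The behavior is not established across species, so this control also tells her whether filtering is needed. If aggregates appear, she should proceed as follows.

1. Build masks by inversion, local contrast normalization, Gaussian blurring, a single fixed threshold and median filtering.
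2. Plot connected-component areas over time for the infected null and wild type, expecting that the false objects may be the big ones.
3. Place an upper area limit between mature colonies and aggregates, and impose it on every genotype.
4. Total the inverted intensity of accepted objects, and tabulate rejected aggregates as their own phenotype.
5. Confirm in reserved wells that the infected null scores almost nothing, while fused wild-type colonies and small mutant colonies are kept. Then lock the settings.
6. Fit the model at that limit and at neighboring values, and trust only an interaction that persists.
7. Check the genotype order with a matrix gene reporter, because removing mutant objects necessarily lowers mutant scores.

Continuous films or overlapping sizes call for matrix labeling instead. If real communities are very broad, she should also replace local normalization by fitting a Gaussian mixture to the intensities and subtracting its lowest component mean before fixed thresholding.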